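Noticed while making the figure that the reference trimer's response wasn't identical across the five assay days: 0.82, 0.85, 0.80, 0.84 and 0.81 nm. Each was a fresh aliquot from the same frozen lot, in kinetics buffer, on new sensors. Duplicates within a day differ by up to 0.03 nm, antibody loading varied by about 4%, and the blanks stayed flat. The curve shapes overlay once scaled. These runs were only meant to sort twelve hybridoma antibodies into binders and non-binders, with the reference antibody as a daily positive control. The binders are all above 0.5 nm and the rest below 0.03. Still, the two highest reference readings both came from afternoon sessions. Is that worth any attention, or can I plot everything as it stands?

Plot everything as it stands. Your reference averages 0.824 nm with a standard deviation of 0.021 nm, a CV of about 2.5%, which is very good for five days on new sensors. The full range of 0.05 nm is little more than the difference between some same-day duplicates, and 4% variation in antibody loading is enough to explain it. Flat blanks and matching curve shapes support that.

The afternoon pattern doesn't need following up. With only five runs, the top two can easily share a time of day by chance, and even a real effect of that size couldn't change a call when binders are above 0.5 nm and non-binders are below 0.03 nm.

I'd show the unnormalized responses for all twelve antibodies with their individual replicates, and put the five reference values alongside. A cutoff line at 0.1 nm is reasonable, and any value within that gap gives the same result. Present them as binders and non-binders under these conditions, since response height alone doesn't rank affinity.

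For the legend, you could write: "The positive control gave 0.82 ± 0.02 nm (mean ± SD, five assay days)." Add the trimer concentration and the time at which you read the response, and the figure is ready.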